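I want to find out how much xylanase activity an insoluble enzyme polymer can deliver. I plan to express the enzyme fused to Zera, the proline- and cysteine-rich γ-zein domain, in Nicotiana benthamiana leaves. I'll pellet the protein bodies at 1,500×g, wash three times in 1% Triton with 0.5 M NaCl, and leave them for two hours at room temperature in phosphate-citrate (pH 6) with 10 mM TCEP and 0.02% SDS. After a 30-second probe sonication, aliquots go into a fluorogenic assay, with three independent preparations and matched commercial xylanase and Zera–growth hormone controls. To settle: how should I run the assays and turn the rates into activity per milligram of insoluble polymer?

Let's start with what the fluorimeter sees: cleaved substrate, whether the enzyme sits in a particle or floats free. If our insoluble polymer were completely inactive, could we still get a strong signal? We could, if the preparation released enzyme.

Sonication might do that, but thirty seconds should mostly break clumps into smaller particles, because Zera chains are held together by disulfides and hydrophobic contacts. The preceding soak matters much more. Two hours in 10 mM TCEP reduces those disulfides, while SDS helps separate the chains. We would be dissolving the polymer, probably substantially, and freely accessible enzyme could dominate the rate. Neither control reveals this: commercial xylanase checks the assay, and Zera–growth hormone checks background.

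So the planned rates would describe a partly solubilized fusion. Instead, we should rinse the washed bodies and resuspend them in pH 6 buffer without TCEP or SDS, sonicating briefly on ice. We then spin hard, filter the supernatant, and assay it alongside the resuspended pellet and whole suspension. A supernatant taken after a mock assay incubation checks for leaching. With mixing, we measure initial rates at several particle loadings, converting fluorescence with product standards spiked into matching suspensions to correct for turbidity. We subtract the Zera–growth hormone background and any soluble activity from the suspension rate, then divide µmol per minute by the milligrams of pelletable fusion, measured by fully dissolving a parallel pellet and running it against gel standards. The TCEP/SDS sample can stay as a separately labelled solubilized comparison.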